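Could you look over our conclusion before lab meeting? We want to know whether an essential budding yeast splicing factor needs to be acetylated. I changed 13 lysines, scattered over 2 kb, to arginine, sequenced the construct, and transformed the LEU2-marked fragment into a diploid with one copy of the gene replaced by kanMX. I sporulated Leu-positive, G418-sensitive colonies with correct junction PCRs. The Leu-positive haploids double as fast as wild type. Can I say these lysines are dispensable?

First find out whether those haploids have all 13 arginines. The diploid's intact chromosome can restore wild-type codons through recombination or repair during integration, and your checks only locate the marker. Any such loss favors normal growth.

Amplify and sequence the whole gene from haploids of several independent transformants. Count any restored lysine as untested. If lysines keep returning, put the complete allele, with its own promoter, on a centromeric plasmid. Recover deletion haploids carrying it, sequence again, and compare their growth with that of haploids carrying the wild-type gene on the same vector.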